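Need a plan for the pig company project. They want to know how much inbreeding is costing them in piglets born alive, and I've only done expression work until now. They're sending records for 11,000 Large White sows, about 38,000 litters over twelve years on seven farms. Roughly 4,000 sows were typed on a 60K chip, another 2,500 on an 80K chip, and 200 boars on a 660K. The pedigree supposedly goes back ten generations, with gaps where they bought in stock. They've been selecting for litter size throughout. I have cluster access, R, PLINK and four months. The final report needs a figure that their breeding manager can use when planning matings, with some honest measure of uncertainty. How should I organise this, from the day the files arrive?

Aim for piglets lost per litter per percentage point of inbreeding, estimated separately for sow and litter with a repeatability animal model.

1. In weeks 1 to 3, reconcile IDs, check service sires are recorded, and measure pedigree completeness. Bought-in animals with unknown parents will falsely look non-inbred.

2. In weeks 4 to 6, put all chips on Sscrofa11.1, filter at 95% call rate and verify parentage. Use shared autosomal SNPs, imputing if fewer than roughly 30,000 remain. Calculate pedigree F and the genome fraction in homozygous runs over 4 Mb.

3. In weeks 7 to 11, fit the model in BLUPF90, which is free for research (check the terms for company work). Include sow and litter pedigree F, parity and farm-year-season, plus random additive genetic, permanent sow and service sire effects. The genetic term matters because selection raises merit and inbreeding together, masking the cost.

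4. In weeks 12 to 14, refit using only well-recorded pedigrees, dropping each farm in turn, and using genomic F for typed sows. Favour the genomic sow estimate if pedigree gaps matter.

5. Use the remainder to write up, tabulating losses with 95% intervals for matings giving 3%, 6.25% and 12.5% inbreeding. Show the immediate litter's loss and the later loss in retained daughters.

Ask on day one which relationship measure their mating software uses, so your figure matches its scale. Offspring F equals the parents' kinship, or half their additive relationship.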